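A veterinary parasitologist might reasonably trust a commercial kit to deliver DNA fit for PCR. From cat faeces, it can also deliver substances that slow amplification and conceal gut parasites. Washing the faeces with solvents beforehand reduces the trouble.

Sheep testers meet a related surprise. Nasal swab extracts can give more positives for a respiratory microbe when diluted, because an inhibitor, possibly the abundant background DNA, is thinned out. Either test can say no with its target in the tube.

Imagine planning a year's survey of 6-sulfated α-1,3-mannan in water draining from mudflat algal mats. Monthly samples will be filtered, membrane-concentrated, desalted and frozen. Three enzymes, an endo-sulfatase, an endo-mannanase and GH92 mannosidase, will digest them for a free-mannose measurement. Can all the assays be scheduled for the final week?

That schedule entrusts a crude natural mixture to enzymes, which can falter when a sample brings its surroundings along. The mats' other polymers could act like the faecal leftovers, making productive months look barren.

On diatom exudate, these enzymes can fail outright until anion exchange, a separation by charge, enriches the mannan. Mudflat water is only suspect, so test it in month one. Collect salt fractions, find the mannose-rich ones by acid hydrolysis, and desalt. Add pure mannan to these, to concentrate and to buffer, and compare gains. Include an exo-acting sulfatase, since digestion otherwise leaves mostly mannose-6-sulfate. Count crude negatives as inconclusive, and book column time for every sample if the concentrate falls short.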